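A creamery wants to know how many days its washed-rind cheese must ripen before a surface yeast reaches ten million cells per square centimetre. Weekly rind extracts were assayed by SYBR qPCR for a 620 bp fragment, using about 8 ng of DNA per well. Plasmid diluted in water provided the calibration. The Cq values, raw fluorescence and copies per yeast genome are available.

The long product is calibrated in nearly DNA-free wells, which can amplify less efficiently than rind extracts. Signal grows as N × (1 + E)^cycle, so at equal Cq, reported/true copies = [(1 + E_rind)/(1 + E_standard)]^Cq. Small gaps compound, predicting ripeness too early despite a straight calibration. Taking logarithms gives each well's E = 10^slope − 1, from log10 baseline-corrected fluorescence across four to six exponential cycles. Rerun with 0.05 ng/µL non-target DNA throughout the master mix. Because some mixes do not respond, confirm that efficiencies match before estimating the day.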